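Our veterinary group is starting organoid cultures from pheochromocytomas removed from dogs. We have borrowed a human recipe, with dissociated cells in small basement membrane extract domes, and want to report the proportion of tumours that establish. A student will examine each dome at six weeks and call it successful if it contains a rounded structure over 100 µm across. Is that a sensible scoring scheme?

That rule could be wrong in both directions. In adult human cultures, organoids can appear outside the dome after about a fortnight, while cells within it form a network and then shrink into a compact mass. Your student could pass a well for that mass, or fail one whose organoids lie beyond the field of view. The human evidence is thin and dog cells may differ, so find out where yours grow.

Record the dome boundary on day zero, and save weekly 4× mosaics spanning the full well floor and the depth of the gel. Those images will distinguish new growth from plated clumps and reveal any contraction. Apply your size cutoff to every dog, with separate columns for outside organoids, inside organoid-like structures and compact masses. The masses should not count as successes.

Change medium by hand from a clear patch, inspecting what you withdraw. When collecting, retain the medium and floor rinse before dissolving the gel, and keep masses apart.

Finally, extend your deadline, because human cultures can need nine weeks to reach first passage.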